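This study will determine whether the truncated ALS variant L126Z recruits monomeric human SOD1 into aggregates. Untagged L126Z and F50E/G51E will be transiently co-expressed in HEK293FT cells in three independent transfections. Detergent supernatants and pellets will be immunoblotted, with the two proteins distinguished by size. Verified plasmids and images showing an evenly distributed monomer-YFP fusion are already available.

The first analysis will establish how much monomer pellets without L126Z. Despite near-normal folding in purified form, untagged F50E/G51E reaches A4V-like insolubility by 48 hours in this system, so simply scoring its presence would overstate recruitment. The existing images will not qualify the construct, because its fluorescent fusions appear soluble regardless.

Every transfection will include monomer-only, wild-type and A4V wells, matched for expression, timing and extraction. The aggregation index will be pellet signal divided by supernatant signal. Pellet appearance will serve as an endpoint only if the monomer-only index is near that of wild type.

Otherwise, as we expect, indices with and without L126Z will be reported separately at 24 and 48 hours. No constant background will be deducted, since each protein may alter the other's solubility. Differences will be interpreted as influence only.

A claim of association will additionally require fluorescent monomer to remain in mutant inclusions after 0.1% saponin for 30 minutes before fixation. Each fusion will also be expressed alone, and disagreement between reciprocal tag arrangements will be classed as inconclusive.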